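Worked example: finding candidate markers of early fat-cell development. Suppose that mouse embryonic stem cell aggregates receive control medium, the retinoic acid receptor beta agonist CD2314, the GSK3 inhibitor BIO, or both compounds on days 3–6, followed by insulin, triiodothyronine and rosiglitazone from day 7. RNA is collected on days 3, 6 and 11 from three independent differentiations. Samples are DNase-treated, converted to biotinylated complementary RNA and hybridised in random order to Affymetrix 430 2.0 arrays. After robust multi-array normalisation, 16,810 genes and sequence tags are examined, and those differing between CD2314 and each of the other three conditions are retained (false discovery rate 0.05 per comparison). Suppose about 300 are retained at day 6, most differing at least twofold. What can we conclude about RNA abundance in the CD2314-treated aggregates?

Start by asking whether a list this long could arise without real differences in RNA. Testing 16,810 sequences at an uncorrected P value of 0.05 would give roughly 840 hits per comparison even if nothing changed. Here, though, the false discovery rate is controlled, so only about 5% of each comparison's hits are expected to be false. Each retained sequence must also pass against all three other conditions. The comparisons share the CD2314 samples, so their error rates cannot be multiplied, and the overlap does not have a guaranteed rate of exactly 5%. As a rough guide, however, we might expect false entries on the order of 15 among the 300.

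Next, consider whether labelling or hybridisation could create the differences. Some transcripts label more efficiently than others and some probes bind more strongly, but each probe set is compared with itself across conditions, so these biases are shared. Random processing order keeps technical drift from systematically following treatment, and normalisation corrects overall differences in array brightness. An artefact would have to single out the CD2314 samples across three independent differentiations and shift hundreds of signals at least twofold. Nothing in the design makes that plausible. Robust multi-array processing also tends to compress fold changes, so the measured sizes are more likely to be conservative than inflated.

We can conclude that, at day 6, CD2314-treated aggregates differ in the relative abundance of about 300 transcripts from aggregates given control medium, BIO or both compounds, mostly by twofold or more. A few individual entries may be false, but the great majority reflect real RNA differences, and the list is a sound set of candidate markers of early fat-cell development.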